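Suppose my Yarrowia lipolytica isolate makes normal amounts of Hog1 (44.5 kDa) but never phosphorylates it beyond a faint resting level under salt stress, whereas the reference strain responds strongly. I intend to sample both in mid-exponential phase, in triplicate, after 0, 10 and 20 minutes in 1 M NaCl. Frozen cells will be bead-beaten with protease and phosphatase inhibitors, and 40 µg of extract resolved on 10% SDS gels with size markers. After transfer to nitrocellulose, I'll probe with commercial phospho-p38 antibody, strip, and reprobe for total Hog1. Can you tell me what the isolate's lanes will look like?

On the phospho-p38 blot, the isolate should show a faint band at about 44.5 kDa, of similar intensity at 0, 10 and 20 minutes in all three replicates. On a short exposure it may be barely visible. After reprobing for total Hog1, every isolate lane should show a clear band at the same position, about as strong as in the reference strain. The ratio of phosphorylated to total Hog1 will therefore stay low and flat.

The reference should also start faint, but give a much stronger phospho band after salt addition, possibly easing by 20 minutes, while its total Hog1 stays roughly constant.

The reason is that the two antibodies report different things. The phospho-p38 antibody recognises the doubly phosphorylated Thr-Gly-Tyr motif in the activation loop, which is conserved between mammalian p38 and fungal Hog1. The total antibody detects the protein whatever its phosphorylation state. Your isolate has plenty of protein, but very little carrying that modification.

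You might wonder whether phosphate lost during extraction could give the same appearance. Freezing and phosphatase inhibitors limit that loss, and a strong signal in reference samples processed alongside would show that extraction and detection work. Your lanes would then be good evidence that the isolate makes Hog1 normally but fails to activate it in response to salt over this period.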